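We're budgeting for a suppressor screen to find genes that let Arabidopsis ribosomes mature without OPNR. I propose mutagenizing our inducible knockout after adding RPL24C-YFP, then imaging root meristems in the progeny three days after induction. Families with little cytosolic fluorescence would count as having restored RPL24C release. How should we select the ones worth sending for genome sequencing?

Unsuppressed knockouts could pass that screen. Losing OPNR lowers the initially bright cytosolic RPL24C-YFP signal, even though native RPL24C collects in cytosolic 60S fractions when the complex is knocked out in callus.

Build the parent with YFP-NOG1-1, whose cytosolic signal rises after knockout. At fixed settings, compare each family's background-subtracted intensity with induced and mock-treated parents. This reports on release indirectly, so examine native RPL24C in finalists by 60S mass spectrometry. Sequence families that lose the cytosolic gain while retaining nuclear fluorescence and a verified knockout.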